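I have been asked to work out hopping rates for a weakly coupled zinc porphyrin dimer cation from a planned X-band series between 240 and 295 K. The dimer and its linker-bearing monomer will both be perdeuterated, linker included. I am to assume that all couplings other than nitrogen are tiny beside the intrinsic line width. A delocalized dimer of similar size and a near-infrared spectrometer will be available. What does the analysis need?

The step that matters most is deciding which nuclei to exchange, and here the four nitrogens on each site will do.

With ordinary protonated dimers of this kind I would go further. Their nitrogen-only exchange fits can be poor even when halved nitrogen couplings reproduce the room-temperature spectrum. That could reflect unresolved proton couplings being modulated by hopping, or just the static width they contribute. I would then fit a spin distribution to ENDOR and exchange the largest proton couplings.

My compounds carry deuterium, whose couplings are about 6.5 times smaller, and everything apart from nitrogen is taken to be tiny against the intrinsic width. That leaves nothing appreciable to modulate and no appreciable static broadening to miss. On either reading, nitrogen plus a fixed width describes each site.

First, I will compare the near-infrared bands of the monomer and dimer cations. I need the charge to be localized for a hopping rate to mean anything.

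Second, I will record the delocalized dimer over the same range. Deuteration does nothing to keep tumbling fast, so I will discard any temperature where this control broadens.

Third, I will fit the monomer at each remaining temperature to obtain its nitrogen coupling and line width. Setting the exchange rate to 10⁻¹⁰ MHz lets me use the same program with hopping effectively switched off.

Fourth, I will hold those values fixed in the two-site simulation of the dimer and vary only the rate, looking over the residuals as I would for any fit.

Fifth, I will find the rates on either side of the optimum that increase the root-mean-square deviation by 5%. I will quote them as bounds and note that they leave out error in the nitrogen coupling.

I will go ahead with the ordinary nitrogen-only exchange analysis and request no ENDOR time.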